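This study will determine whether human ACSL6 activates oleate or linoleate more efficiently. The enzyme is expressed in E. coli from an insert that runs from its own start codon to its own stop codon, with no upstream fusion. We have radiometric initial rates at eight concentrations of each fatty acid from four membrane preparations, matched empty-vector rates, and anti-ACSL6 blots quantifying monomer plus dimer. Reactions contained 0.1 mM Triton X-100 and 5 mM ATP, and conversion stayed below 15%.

We will use standard Michaelis–Menten analysis on the existing data. Construct design would be a concern if residues had been added to the C-terminus, since a short tag there can lower ACSL6 activity roughly tenfold while leaving convincing curves. Findings on that effect differ among laboratories, so anyone using such a fusion should check it against untagged enzyme. Our insert ends at its own stop codon and encodes the untagged protein, so no recloning or adjustment is needed.

1. We will subtract the matched empty-vector rate from each measurement and divide by the amount of ACSL6.
2. We will fit v = Vmax × [S] / (Km + [S]) by nonlinear regression for each substrate and preparation, and inspect the residuals.
3. Within each preparation, we will divide Vmax/Km for oleate by Vmax/Km for linoleate.
4. We will report the geometric mean of the four ratios, with a 95% confidence interval calculated on the log scale.

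The constants will be presented as apparent values for full-length ACSL6 in bacterial membranes.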